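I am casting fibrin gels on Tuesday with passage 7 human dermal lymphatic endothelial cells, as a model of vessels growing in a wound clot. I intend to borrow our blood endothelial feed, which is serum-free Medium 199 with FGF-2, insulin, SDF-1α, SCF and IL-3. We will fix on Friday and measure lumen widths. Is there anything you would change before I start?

Add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin to Tuesday's first feed, and include them again in Thursday's medium change. The borrowed factors alone would leave you few lumens to measure, because these lymphatic cells chiefly produce cords that appear to unravel. With the drugs countering regression, expect open, branched tubes by Friday, without VEGF-C or phorbol ester. This works in fibrin as well as collagen, although only one laboratory's largely qualitative evidence supports it. Keep some wells on factors alone and compare confocal cross-sections.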